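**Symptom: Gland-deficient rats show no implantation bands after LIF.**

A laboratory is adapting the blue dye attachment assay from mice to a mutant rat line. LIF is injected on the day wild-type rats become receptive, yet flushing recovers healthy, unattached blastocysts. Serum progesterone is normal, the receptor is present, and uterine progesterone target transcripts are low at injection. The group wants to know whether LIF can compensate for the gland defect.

**Possible cause:** Sluggish progesterone priming may postpone receptivity, so LIF given on the wild-type schedule arrives too soon.

**Remedy:** Profile progesterone targets on successive days, and inject when mutants resemble receptive controls. Score attachment the next day against vehicle-treated mutants. If sites form but decidualize poorly, test longer priming through progesterone-maintained diapause in both genotypes, followed by estradiol and LIF.

**Limits:** The evidence is from one mouse line, where the delay is roughly a day, so establish rat timing and doses yourself. Waiting is unlikely to help if the targets never recover.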